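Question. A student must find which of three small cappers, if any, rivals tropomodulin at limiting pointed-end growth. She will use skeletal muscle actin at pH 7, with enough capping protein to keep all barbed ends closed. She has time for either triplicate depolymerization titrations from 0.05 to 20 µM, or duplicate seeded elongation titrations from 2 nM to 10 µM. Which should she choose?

Model answer. Fast barbed-end kinetics would ordinarily threaten both assays, but those ends are closed.

The first design buys precision by measuring the reverse of the process of interest. Inhibitors need not rank alike in opposite directions, and replication cannot repair a ranking of the wrong activity. By watching subunits leave, she might reject the very protein that best stops them joining.

She should choose elongation. For reasons still unknown, a capper can look about sixtyfold weaker than tropomodulin against loss yet equal or outdo it against growth, acting at tens of nanomolar. Only measurement will show whether hers do. She should preincubate each protein, tropomodulin included, with capped seeds, add 2 µM monomer (8% pyrene-labeled), and fit normalized initial slopes against concentration, keeping the low nanomolar points so that a potent blocker's midpoint is bracketed.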